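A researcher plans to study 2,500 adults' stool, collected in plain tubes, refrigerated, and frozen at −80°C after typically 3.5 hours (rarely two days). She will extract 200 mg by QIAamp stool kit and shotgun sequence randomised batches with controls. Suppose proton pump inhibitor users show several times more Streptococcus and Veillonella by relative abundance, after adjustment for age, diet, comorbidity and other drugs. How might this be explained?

Both genera are abundant in the mouth and swallowed constantly, so acid suppression offers a direct route to this result. Before accepting that, I would ask whether users' samples differ in handling. Users may be older or less well and deliver stool later, in which case storage error would not simply cancel. However, a severalfold difference would require substantial growth concentrated in their samples. Neither genus grows appreciably under refrigeration, the typical delay is only 3.5 hours, and two-day delays are rare. Excluding those late samples would be an easy check, and I would expect little change.

Extraction is another possible bias, since the kit without bead beating can under-recover tough Gram-positive cells such as streptococci. That acts as a broadly similar proportional loss in both groups, with batches randomised, so it affects the percentages much more than their ratio. It would also struggle to explain a parallel rise in the differently built Veillonella.

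Relative abundance can also rise because other bacteria decline. Explaining the whole effect that way would require a severalfold fall in total bacterial load among users, which is unlikely after these adjustments, although sequencing alone does not give absolute counts.

The likeliest explanation is that proton pump inhibitors weaken the gastric acid barrier, allowing more oral bacteria to survive into the intestine. Streptococci produce lactate and Veillonella consumes it, which may reinforce their joint rise. Enrichment of oral species such as Streptococcus salivarius and Veillonella parvula would support this reading. The result would be a credible drug-associated shift, though it would not by itself prove causation, lasting colonisation or harm.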